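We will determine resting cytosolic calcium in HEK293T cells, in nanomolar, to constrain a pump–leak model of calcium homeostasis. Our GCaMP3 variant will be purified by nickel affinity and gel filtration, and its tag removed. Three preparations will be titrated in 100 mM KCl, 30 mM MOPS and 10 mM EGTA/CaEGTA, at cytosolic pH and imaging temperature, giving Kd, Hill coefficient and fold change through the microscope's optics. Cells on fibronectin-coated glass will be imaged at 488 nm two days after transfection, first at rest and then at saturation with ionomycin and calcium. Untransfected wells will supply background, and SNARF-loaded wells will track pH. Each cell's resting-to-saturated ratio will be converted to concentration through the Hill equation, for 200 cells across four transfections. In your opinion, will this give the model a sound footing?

Converting a resting-to-saturated ratio into calcium requires knowing the ratio at zero calcium. Here the upper endpoint is measured in each cell, while the lower endpoint is borrowed from the fold change of purified protein.

Several familiar concerns are already handled. Expression level and cell thickness cancel in the ratio, provided cells keep their shape during saturation. Temperature, ionic strength and optics are reasonably matched, and SNARF will reveal pH shifts. Buffering by the indicator slows transients but should barely move a steady state set by pumps and leaks.

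The borrowed endpoint is more troubling because GCaMP3 sits close to its fluorescence floor at rest. Taking rough values of 400 nM for Kd, two for the Hill coefficient and twelve for fold change, zero calcium gives a ratio of 0.083, while 50 nM gives only 0.097. Most resting fluorescence is therefore independent of calcium. If the fold change inside cells were eight, the same 50 nM would give about 0.138, which the purified calibration would report as roughly 100 nM. A mismatch in the other direction could put cells below the assumed floor.

Such a mismatch is plausible. The dim state is sensitive to its surroundings, cells may contain fluorescent but unresponsive protein that purification removes, and the cleaved protein may differ from the expressed construct at its terminus. Untransfected wells cannot reveal any of this because they contain no sensor. Agreement among preparations and across 200 cells would leave the bias intact, and it would pass directly into the model's balance of leak and pumping.

As written, the plan carries a substantial risk of a roughly twofold error, although this variant's actual bias is unknown. Two changes are warranted. Measure each cell's floor with ionomycin and EGTA in calcium-free medium before saturation, using both cellular endpoints in the conversion. Then check Kd and the Hill coefficient in calcium-clamped cells, carrying that uncertainty into the model. Confidence is high that the measured floor is the more important safeguard.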